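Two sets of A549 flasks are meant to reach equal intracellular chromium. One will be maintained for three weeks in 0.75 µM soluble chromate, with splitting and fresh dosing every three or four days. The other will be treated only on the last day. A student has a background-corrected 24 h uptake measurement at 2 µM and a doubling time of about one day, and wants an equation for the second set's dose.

If each day adds burden a and division halves the existing burden, the plateau satisfies P = P/2 + a, giving 2a. This assumes unchanging uptake, whereas passaged cells can settle near a/3 despite redosing and slower growth. So measure P weekly in a two-week pilot, subtracting background.

Since one-day burden scales roughly with dose, the matching dose is 2 µM × P/T, where T is the student's test burden. Expect about 0.25 µM. Evidence for that figure is limited, so bracket it at the chronic harvest density and interpolate.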